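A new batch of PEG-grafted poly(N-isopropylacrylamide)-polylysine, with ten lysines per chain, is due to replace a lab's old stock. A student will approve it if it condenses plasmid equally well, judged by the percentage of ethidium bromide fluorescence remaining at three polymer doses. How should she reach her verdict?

1. What could one dye-only blank conceal?

It could hide weaker condensation. Such copolymers can lower DNA-free dye fluorescence by about a quarter, and the batches might differ in this.

2. What should she add to the plate?

Besides dye alone and free DNA plus dye, she needs each batch with dye at every dose.

3. When should she change her calculation?

Any shift appreciable against the net free-DNA or residual signal calls for (polyplex − matching polymer blank) / (free DNA − dye alone). Although better accuracy is uncertain, she should then compare batches that way.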